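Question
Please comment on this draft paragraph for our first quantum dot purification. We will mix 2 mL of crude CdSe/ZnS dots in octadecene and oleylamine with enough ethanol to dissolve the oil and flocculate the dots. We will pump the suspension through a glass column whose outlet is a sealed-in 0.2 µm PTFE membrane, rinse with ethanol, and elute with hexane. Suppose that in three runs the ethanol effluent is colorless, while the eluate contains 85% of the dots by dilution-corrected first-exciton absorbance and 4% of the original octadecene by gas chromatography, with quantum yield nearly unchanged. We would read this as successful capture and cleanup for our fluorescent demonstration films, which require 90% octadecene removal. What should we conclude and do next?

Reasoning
Antisolvent purification normally ends in a centrifuge. Substituting a membrane requires that the flocs be large enough to retain, that the oil pass through, and that the captured dots redisperse. Each requirement can be compared with the proposed results.

Individual dots are far smaller than 0.2 µm, so incomplete flocculation could let them escape. Colorless effluent is only rough evidence against this, but finding 85% in the hexane eluate shows directly that most were retained and then released. The same figure rules out serious irreversible sticking to the PTFE. Scattering from aggregates could inflate absorbance, but substantial scattering would also tend to lower the apparent quantum yield, which barely changed.

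Octadecene has limited solubility in ethanol, so oil droplets could lodge on the membrane and follow the dots into hexane. However, the draft specifies enough ethanol to dissolve the oil, and gas chromatography measures carryover in the product itself. The remaining 4% means 96% removal. Allowing for lost dots, octadecene per dot is 4 divided by 85, or about 4.7% of its starting value, still comfortably inside the 10% limit.

Ethanol can also strip surface ligands and leave dots dim or insoluble. Good redispersion and preserved quantum yield argue against damage that would matter here. Some free oleylamine may remain, since it was not measured, but the draft makes no claim about it, and the stated requirement concerns octadecene. Fluorescent demonstration films do not depend on the charge transport that makes residual ligand so troublesome in electronic devices. Clogging might limit larger batches, but three completed runs show that the present scale is workable.

None of these objections survives the measurements, so the proposed reading can be accepted with high confidence. The paragraph should conclude that the procedure recovers 85% of the dots and removes 96% of the octadecene with nearly unchanged quantum yield. The next step is to make the films with this eluate, keeping the purification as written.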